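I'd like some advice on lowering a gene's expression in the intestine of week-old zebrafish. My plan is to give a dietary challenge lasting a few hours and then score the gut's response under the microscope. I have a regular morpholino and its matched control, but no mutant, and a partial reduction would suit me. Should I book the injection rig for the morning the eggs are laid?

You can skip the rig, because oligo injected into eggs is wearing off after about five days. Ordinary morpholino added to the water gives partial gut knockdown in larvae, enough to change a phenotype, without gavage or a carrier.

At 6 dpf, put larvae in 20 µM morpholino and their siblings in the matched control. Wait 24 hours, or longer if the protein is stable, then run the challenge with the oligos still present. An unchanged response won't rule your gene out, but a changed one is informative, so start by soaking.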